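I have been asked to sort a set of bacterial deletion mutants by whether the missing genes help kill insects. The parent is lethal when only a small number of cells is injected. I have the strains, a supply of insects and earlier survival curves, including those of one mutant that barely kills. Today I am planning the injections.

Ordinarily I would pick one small dose that always kills, but even a few dozen cells can saturate survival and make a mildly impaired mutant look normal. Detecting the mutant that barely kills would not show that I can see subtler losses.

So I will dilute the parent in threefold steps until mortality is about 90–95%. I will compare every mutant with concurrent parent there and threefold higher, using plate counts to confirm matching doses and a log-rank test at each. I will call no gene dispensable on fully lethal doses alone.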